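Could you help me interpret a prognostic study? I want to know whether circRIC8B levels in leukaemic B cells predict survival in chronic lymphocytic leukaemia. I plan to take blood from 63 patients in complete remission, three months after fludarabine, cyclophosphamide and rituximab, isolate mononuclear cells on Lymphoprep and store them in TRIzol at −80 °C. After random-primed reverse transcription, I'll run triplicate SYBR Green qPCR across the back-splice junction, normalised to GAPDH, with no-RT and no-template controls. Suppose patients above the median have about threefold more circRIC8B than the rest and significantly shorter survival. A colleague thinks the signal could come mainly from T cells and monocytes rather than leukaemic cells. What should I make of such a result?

Your colleague is very probably right, and the result would not show that circRIC8B in leukaemic cells predicts survival. Three months after this regimen, patients in complete remission have very few circulating B cells, and leukaemic cells are usually well below 1% of mononuclear cells. Your RNA will come almost entirely from monocytes, T cells and NK cells. Even at 1%, leukaemic cells would need roughly 200 times their neighbours' expression to triple the signal.

The survival association could be real, perhaps reflecting immune recovery or cell composition. To answer your question, use pretreatment blood with CD19-positive, CD5-positive cells purified before lysis.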